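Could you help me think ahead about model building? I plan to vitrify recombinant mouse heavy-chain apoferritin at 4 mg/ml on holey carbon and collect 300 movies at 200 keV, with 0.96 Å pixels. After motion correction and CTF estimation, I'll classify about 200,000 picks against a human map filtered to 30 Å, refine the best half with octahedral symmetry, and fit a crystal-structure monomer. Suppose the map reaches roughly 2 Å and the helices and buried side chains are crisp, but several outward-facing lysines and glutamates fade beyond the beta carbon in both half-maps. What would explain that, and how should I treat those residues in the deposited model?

Exposed lysines and glutamates adopt several rotamers, spreading their density thin, and glutamate carboxylates are also especially sensitive to radiation damage. Fading in both half-maps argues against random noise. Could octahedral averaging be responsible? It would mislead if the subunits differed systematically, but these are 24 identical chains in equivalent environments, and the crisp core shows that they superimpose well. A mobile side chain would blur without imposed symmetry too.

This is ordinary surface disorder, with some beam damage. Keep the residues as lysine and glutamate, model plausible rotamers at full occupancy, and let their B-factors rise. Truncating the unsupported atoms is also acceptable, provided you state your convention in the deposition.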